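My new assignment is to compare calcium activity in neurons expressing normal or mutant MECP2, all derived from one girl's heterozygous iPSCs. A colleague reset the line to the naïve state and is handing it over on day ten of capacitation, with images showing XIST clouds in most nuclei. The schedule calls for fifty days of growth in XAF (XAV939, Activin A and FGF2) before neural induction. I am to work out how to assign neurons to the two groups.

Those fifty days in XAF stand out. My groups require one silent MECP2 allele per cell, and XIST could be gone by then despite the Wnt inhibitor. I will expand in E8, which appears to preserve it better, and induce early. Before induction, I will look for erosion as joint loss of XIST and H3K27me3 domains. Biallelic XACT alone will not disqualify cells, since it can linger after fresh inactivation. The medium advantage is not established across lines, so I will confirm single-allele MECP2 expression in individual cells before assigning groups.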